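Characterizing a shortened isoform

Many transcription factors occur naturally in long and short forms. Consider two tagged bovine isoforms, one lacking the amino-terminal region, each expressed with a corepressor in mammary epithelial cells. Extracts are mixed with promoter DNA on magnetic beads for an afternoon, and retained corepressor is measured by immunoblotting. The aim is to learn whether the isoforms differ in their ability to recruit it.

Most workers would rely on chilling and a protease cocktail. These can leave the proteasome active, allowing the short isoform to disappear during binding and seem a weak recruiter. Include fresh MG-132 at 20 µg/mL with the cocktail in all extracts and binding buffers. Its benefit is not established beyond one Oct4 deletion, so check isoform survival in whole reactions across the incubation, with inhibitor and with solvent alone. Recruitment can also differ between monomer and dimer sites, so select the DNA accordingly. Report bound corepressor per unit input, as either isoform may alter its supply.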